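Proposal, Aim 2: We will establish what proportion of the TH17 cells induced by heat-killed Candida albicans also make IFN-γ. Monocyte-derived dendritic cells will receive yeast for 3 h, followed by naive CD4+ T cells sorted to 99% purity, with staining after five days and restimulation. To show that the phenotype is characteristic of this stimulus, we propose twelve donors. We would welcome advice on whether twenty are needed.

Review: Contaminating memory cells are the usual objection to such an aim, but your sort purity largely answers it. I am more concerned that every replicate samples a changing process at the same early moment. Replication averages out what differs between individuals. If responders always begin before a slow signal reaches them, they all err in one direction, and their agreement makes the error persuasive.

Your dendritic cells need many hours after sensing yeast through dectin-1 to activate TGF-β, a brake on IFN-γ co-production. That lag is probably why about 75% of IL-17+ cells make IFN-γ after 3 h of priming, whereas about 20% do after 48 h. Five days together do not make up the difference. Twenty donors could therefore give you a narrow confidence interval around a result that belongs to your schedule, which you would then attribute to Candida.

I would spend the money on conditions before extra donors, since the priming interval can decide which phenotype is in the majority. Divide each donor's dendritic cells among unstimulated, 3 h and 48 h arms. Include a fourth arm, primed for 3 h, with 20 ng/ml active TGF-β1 in the co-culture, where co-producers should approach 20% if the explanation holds. Report total IL-17+ frequency alongside the co-producer fraction, as one can stay level while the other moves. Then use the paired differences from your first few donors to calculate how many you need.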